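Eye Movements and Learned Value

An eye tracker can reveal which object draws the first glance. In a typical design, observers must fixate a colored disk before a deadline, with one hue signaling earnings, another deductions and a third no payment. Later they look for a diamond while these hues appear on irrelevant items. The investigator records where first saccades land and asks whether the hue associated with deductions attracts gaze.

Looking must itself be costly. Fining missed fixations more heavily would reward looking at that hue. Instead, let successful fixations on it deduct 10 cents on four trials in five and add 10 otherwise. Mirror this for earnings, keep neutral unpaid, and give all failed or late fixations zero. Observers told only that they may win or lose should mostly continue, but pilot this, since the evidence comes from manual responses. Balance successful fixations by always showing whichever hue trails. Finally, probe for intentional avoidance by testing whether capture depends on noticing the color rule.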